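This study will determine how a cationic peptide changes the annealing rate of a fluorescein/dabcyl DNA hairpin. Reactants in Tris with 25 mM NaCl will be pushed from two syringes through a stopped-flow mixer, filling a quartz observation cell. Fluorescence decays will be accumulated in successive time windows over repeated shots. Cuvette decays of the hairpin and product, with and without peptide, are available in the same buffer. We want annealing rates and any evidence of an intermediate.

We will fit every time window against the fixed cuvette references, using F = (1−α)F_start + αF_product convolved with the instrument response. References will match the peptide condition, and the amplitudes of each will sum to one. Rates will come from the rise of the product fraction α after mixing, allowing for dead time. The model assumes rapid exchange among starting conformers.

The buffer will remain at 25 mM NaCl. A move to 150 mM would be called for if the reaction were dispersed in perfluorodecalin/perfluorooctanol, where low salt can make droplet decays depart from cuvette decays. Here the sample is bulk solution in quartz, just as the references were, and there is no water–oil interface. No salt adjustment is therefore planned.

If systematic residuals appear and then fade, we will fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is shared across windows. We will also inspect longer intensity traces, because a bright intermediate could pass for finished product.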